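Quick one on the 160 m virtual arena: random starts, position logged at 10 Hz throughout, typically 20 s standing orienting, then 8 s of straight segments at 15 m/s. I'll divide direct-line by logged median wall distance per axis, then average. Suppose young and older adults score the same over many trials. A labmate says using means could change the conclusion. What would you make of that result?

I wouldn't take that as evidence that the groups navigate alike. Your labmate is right, because this median tells you almost nothing about the route.

A typical trial gives about 200 samples standing at the start and 80 moving. Whenever more than half the samples share one value, that value is the median. Your denominator on each axis is therefore just the starting wall distance, whether the person then hugs a wall or crosses the centre. The numerator describes the direct line, so it doesn't capture their detours either. With random starts, the groups should average about the same even if their paths differ greatly.

Means would respond to the route and could reveal a difference, but about 70% of their weight would still come from the start, and any age difference in orienting time would leak in.

Drop the stationary samples, or resample each path at equal distance steps, and then recompute the index. Your existing logs are enough for that. If the groups still match, you can report similar wall proximity along their routes.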